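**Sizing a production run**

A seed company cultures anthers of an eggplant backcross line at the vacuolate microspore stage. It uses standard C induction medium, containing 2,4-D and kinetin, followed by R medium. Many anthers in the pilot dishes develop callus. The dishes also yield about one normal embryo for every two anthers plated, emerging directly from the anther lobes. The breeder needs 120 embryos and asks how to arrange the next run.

Whether well-staged eggplant anthers make callus or embryos can depend on the induction medium. When a genotype gives only callus on C medium, plating more seldom helps, and auxin-free half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside deserves a test first. This line, however, already produces normal embryos well, and the accompanying callus does not change that. Keep C medium and scale up as usual. Divide the target by normal embryos per plated anther: 120/0.5 gives about 240 anthers. Continue recording embryos separately from callus.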